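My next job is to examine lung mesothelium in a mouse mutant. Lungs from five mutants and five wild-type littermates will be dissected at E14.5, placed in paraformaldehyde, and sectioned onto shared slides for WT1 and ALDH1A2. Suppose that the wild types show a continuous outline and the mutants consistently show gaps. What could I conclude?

I'd be judging a tissue by whether it matches an expected stain, which misleads if handling has changed what normal looks like. That happens with these two markers in lungs grown for about a week at an air-liquid interface. Even control explants stain unfaithfully, for reasons unknown, so gaps there don't establish a defect.

But that problem requires time in culture, and my lungs go from embryo to fixative. E14.5 lung is precisely where both markers are expected to outline the mesothelium, as the littermates would confirm.

I can read the result in the ordinary way: the mutant has an abnormal mesothelium, with stretches of surface lacking its normal markers. I'll measure the stained fraction of the perimeter on coded sections, average within each embryo, and compare the genotypes.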